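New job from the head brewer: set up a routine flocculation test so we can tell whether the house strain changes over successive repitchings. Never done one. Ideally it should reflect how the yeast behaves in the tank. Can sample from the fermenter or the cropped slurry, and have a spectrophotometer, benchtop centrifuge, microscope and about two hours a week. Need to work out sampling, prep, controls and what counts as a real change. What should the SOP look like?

I'd base the SOP on a Helm-type sedimentation test of cropped slurry. Sample mid-crop, from the same beer at the same stage, and test within a day. Record generation, gravity and viability.

Wash cells twice in 50 mM EDTA, pH 8, to disperse flocs, then twice in water. Prepare six equal pellets, each giving an OD600 near 2 in 10 mL. Resuspend three in 50 mM acetate, pH 4.5, with 4 mM calcium chloride, and three without calcium. Mix identically, stand for ten minutes at 20 °C, and withdraw 1 mL from a fixed depth. Dilute in EDTA and read. Percent flocculation is 100 × (1 − calcium OD/control OD).

For tank relevance, add tubes using filtered, degassed beer, and count suspended cells in the fermenter at a fixed point before chilling. Altogether, allow about 90 minutes.

Establish a baseline from six to eight early-generation batches, adjusting settling time initially if results approach 100%. Investigate one result beyond three standard deviations, or two consecutive results beyond two on the same side.

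Before blaming the strain, grow the suspect crop and your original stock side by side in the same wort and retest. A persistent difference suggests the population has changed and it's time to repropagate, while one that disappears points to wort or handling.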